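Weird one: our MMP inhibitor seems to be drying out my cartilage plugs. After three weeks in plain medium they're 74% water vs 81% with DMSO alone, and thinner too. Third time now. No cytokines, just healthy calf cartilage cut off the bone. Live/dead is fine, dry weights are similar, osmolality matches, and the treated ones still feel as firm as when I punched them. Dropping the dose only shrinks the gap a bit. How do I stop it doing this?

You probably don't need to stop it. My bet is that your DMSO controls are swelling and the inhibitor is keeping the treated plugs close to their starting state.

Calf cartilage cut off the bone commonly swells in culture, even without cytokines. Its proteoglycans draw in water, and the tissue's own MMPs can loosen the collagen network that resists them. Blocking that would give you thinner, firm, viable plugs with similar dry weight. Your figures make the controls about 37% heavier wet, and the weak dose response may just mean that your lower dose still inhibits most of the activity.

The quickest check is against day 0. Look up any starting thicknesses or wet weights, or measure water content in fresh plugs from the same site and depth. Published values vary too much with age and zone to settle it.

- If fresh plugs are near 74%, the controls swelled. Keep the dose and report that the inhibitor prevents swelling.
- If they fall between the groups, use the change in each plug's thickness and wet weight to decide, since added matrix also lowers percentage water.
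- If they're near 81% and treated plugs really shrink, check for GAG loss and try a chemically unrelated MMP inhibitor to see whether it's specific to your compound.

Next run, match plugs by animal and depth across fresh, medium-only, DMSO and inhibitor groups. Measure thickness and wet weight at punching and then weekly, with identical blotting, and take the baseline before they sit in PBS. Space the doses tenfold to find where the effect fades.

Save the spent medium for hydroxyproline and GAG, and finish with a compression test if you can. Collagen can be cleaved without being released, so a cleavage neoepitope assay such as C1,2C is the more direct test. Less cleavage in treated plugs, reproduced with a second inhibitor, would make a good case that MMPs drive the swelling.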